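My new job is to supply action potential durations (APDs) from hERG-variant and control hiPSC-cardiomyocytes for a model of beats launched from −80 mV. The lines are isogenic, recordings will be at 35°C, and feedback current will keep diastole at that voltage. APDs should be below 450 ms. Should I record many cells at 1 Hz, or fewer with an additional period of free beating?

Genetic background would be most people's concern, but these lines share theirs.

What catches my eye is that both groups are driven while being measured. An assay's own intervention can move the baseline, much as bafilomycin, used to measure cellular recycling, raises a signal that initiates that recycling, probably through oxidative stress. In free-running heart cell clusters, stimulation can erase an APD difference, probably because it arrives before the lines have drifted to different take-off voltages.

For that to mislead me, diastolic voltage must be free to diverge in the condition I want to describe. Here it is fixed at −80 mV, in both the recording and the model. Free beating would answer a different question.

I will take the larger, paced sample. At 1 Hz even the longest expected responses have time to recover, so I will allow a minute for settling and average at least ten consecutive beats per cell.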